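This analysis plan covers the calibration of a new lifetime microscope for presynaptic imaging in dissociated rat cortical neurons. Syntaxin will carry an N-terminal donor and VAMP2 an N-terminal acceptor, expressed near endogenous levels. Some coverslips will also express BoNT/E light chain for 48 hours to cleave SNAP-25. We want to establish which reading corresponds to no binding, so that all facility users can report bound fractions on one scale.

Reference. Boutons expressing only the donor will define zero. We will measure their lifetime and hold it fixed as the unbound component of a two-exponential fit. The bound fraction will be the short-lifetime amplitude divided by the sum of both amplitudes.

Rationale. Cleaving SNAP-25 in these neurons only about halves bouton binding, leaving roughly 12–16%. A scale anchored there would discard a signal about as large as the normal bouton-minus-shaft difference from every user's data.

Quality control. Treated and untreated coverslips will be imaged at matched acceptor expression in the same session as the reference. Treated shafts must reach the donor-only level, or we will troubleshoot cleavage. If untreated shafts are too low to show a drop, SNAP-25 immunostaining will replace this test. Treated boutons that stay high will not count as a calibration failure.

Reporting. Any such excess will be listed as toxin-resistant FRET. It does not measure readiness to release, and these controls cannot determine whether it comes from binary complexes. The facility's stored zero will be the donor-only bouton value.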